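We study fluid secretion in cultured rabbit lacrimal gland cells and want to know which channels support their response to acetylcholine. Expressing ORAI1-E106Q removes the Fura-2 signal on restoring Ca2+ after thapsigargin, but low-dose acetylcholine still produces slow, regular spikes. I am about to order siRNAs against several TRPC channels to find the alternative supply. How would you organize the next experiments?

Traces like yours can arise when a mutant leaves a trickle of ORAI entry, invisible to Fura-2 but sufficient to replace the Ca2+ lost with each spike. That explanation is inferred from carbachol-treated HEK293 cells. The same mutant largely halts oscillations in HSG salivary cells, so lacrimal cells need their own calibration before you order anything.

Titrate acetylcholine until most control cells oscillate in 2 mM Ca2+. In one session, record controls, mutant cells and a zero-entry group in 5 µM Gd3+, checking that group against Ca2+-free buffer. Then add 5 µM Gd3+ to mutant cells while they spike. If spiking ends, entry probably sustained it, and ORAI remains a candidate, although Gd3+ alone cannot identify the channel.

Score frequency along with oscillating, plateau and nonresponding fractions per coverslip, as weaker entry can convert plateaus to spikes. Follow blocker-free recordings with thapsigargin to gauge each cell's maximal entry. Where responses fade, repeat with 1 mM Gd3+, which also blocks extrusion and should restore spiking if release and reuptake work.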